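A standard derived from one material builds that material's behaviour into every later judgement. CT software designed for iodine, for instance, applies iodine's body-size correction to calcium, which needs less. In sequential two-energy scans of abdomen-sized objects, calcium consequently reads about a fifth too low.

Bacterial estimates can also inherit the wrong standard. Assuming that clear-looking soft agar is nearly empty leads to large underestimates around swimming *Bradyrhizobium* colonies, possibly in part because agar hides more cells than the familiar broth does.

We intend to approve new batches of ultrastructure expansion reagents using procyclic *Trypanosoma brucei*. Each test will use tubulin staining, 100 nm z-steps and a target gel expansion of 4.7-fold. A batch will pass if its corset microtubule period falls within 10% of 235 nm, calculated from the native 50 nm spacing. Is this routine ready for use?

The pass mark comes from one material but judges another, so a real difference between them would register as a fault. The gel stands where iodine and broth stood. Its prediction is too low for the corset, and we would discard good batches.

Normal corsets show about 300 nm, apparently sixfold, even when gel, cell length and round axonemes indicate about 4.7-fold, probably because composition affects expansion. Revise the routine first.

1. Image about ten flat corset patches from a trusted batch.
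2. Search their Fourier transforms over 190–470 nm.
3. Confirm that the dominant band reconstructs the stripes.
4. Base the pass range on the measured mean and spread, and record gel expansion separately.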